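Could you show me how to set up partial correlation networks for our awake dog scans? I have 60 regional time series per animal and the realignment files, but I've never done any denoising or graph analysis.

I'd regress out nuisance signals, then estimate partial correlations with Ledoit-Wolf shrinkage, which is stable for short scans and needs no tuning. Python's nilearn handles both.

1. Arrange each run as volumes by 60 regions. Plot it, discard unsettled initial volumes, and drop poorly covered regions from all dogs. Dropout near the frontal sinuses is common.
2. Calculate framewise displacement by summing the absolute volume-to-volume changes in the six realignment parameters. Convert rotations from radians to millimetres with a dog-sized radius, roughly 25 to 30 mm instead of the human 50. Check the column order, as SPM lists translations first and FSL rotations first.
3. Flag volumes above about 0.4 mm, plus the following one. Aim for at least five clean minutes per dog, and set the exclusion rule before seeing results.
4. Use the six parameters and their derivatives as confounds. If you can get the images, add white matter and ventricle signals from canine masks.
5. Run nilearn.signal.clean on each run with those confounds, your repetition time, detrending, a 0.01 Hz high-pass filter and standardisation. Pass the retained volume indices as sample_mask, then concatenate each dog's runs.
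6. Fit ConnectivityMeasure(kind="partial correlation"), which uses Ledoit-Wolf by default, and zero the diagonal.
7. Inspect the group mean. Matching left and right regions should be strongly connected, although partial correlations will be small overall.
8. Keep the strongest positive edges at 10, 15 and 20% density, check for disconnected nodes, and calculate strength, global efficiency and modularity with bctpy.

Before testing anything, plot each measure against mean displacement, and include displacement as a covariate. Consider skull shape too if breeds vary.

Graphical lasso is the alternative if you need exact zeros, but it requires tuning. With fewer than about 200 clean volumes per dog, I'd merge regions or use ordinary correlation. Run that alongside anyway, because it makes mistakes easier to spot.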